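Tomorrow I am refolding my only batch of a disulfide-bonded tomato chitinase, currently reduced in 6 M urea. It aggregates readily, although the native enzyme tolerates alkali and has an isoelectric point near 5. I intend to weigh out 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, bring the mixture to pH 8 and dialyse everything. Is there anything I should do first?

Arginine base carries weak phosphate to around pH 10–10.5, and that shift may itself discourage aggregation. Bringing it back to 8 could cost you the batch. Adjust the phosphate before adding arginine (8.71 g/L), then split the buffer, leaving half untouched and returning half to pH 8 with HCl. Dialyse a small sample against each, keeping the urea fresh and the exposure cold and short. Evidence beyond one protein is lacking, so let total recovered activity, measured at the same assay pH, decide where the rest goes.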